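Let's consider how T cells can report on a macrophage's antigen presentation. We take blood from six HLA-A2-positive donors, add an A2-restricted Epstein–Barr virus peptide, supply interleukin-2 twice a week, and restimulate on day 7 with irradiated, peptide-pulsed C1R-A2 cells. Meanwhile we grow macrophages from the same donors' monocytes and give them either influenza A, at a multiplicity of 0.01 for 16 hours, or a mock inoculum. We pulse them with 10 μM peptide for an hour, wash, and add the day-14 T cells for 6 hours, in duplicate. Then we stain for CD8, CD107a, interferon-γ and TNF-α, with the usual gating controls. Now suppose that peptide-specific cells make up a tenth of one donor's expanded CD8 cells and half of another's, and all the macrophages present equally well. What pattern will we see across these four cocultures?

This kind of assay was built around rested T cells meeting peptide-loaded targets, and it relies on the cells staying quiet unless they see their peptide. Could two weeks of stimulation, or macrophage contact, spoil that? Background would have to reach tens of percent to blur your donors' difference. Your cells are a week past restimulation, and degranulation and TNF-α production depend largely on fresh receptor engagement, so I'd expect roughly a few percent at most. Unpulsed macrophages would measure it.

C1R-A2 cells could also expand alloreactive T cells or ones against other Epstein–Barr antigens, but autologous macrophages shouldn't display those targets. Influenza-specific cells weren't selected, and your inoculum initially infects only about 1% of macrophages, so they should add little.

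You should therefore see two matched pairs. The first donor will give up to about 10% responding CD8 cells with both mock and infected macrophages, and the second up to about 50% with both. Not every specific cell makes every response, so actual values will be somewhat lower, with CD107a, interferon-γ and TNF-α largely overlapping. The roughly fivefold gap reflects the T-cell lines' composition, so judge presentation by comparing infected with mock within each donor.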